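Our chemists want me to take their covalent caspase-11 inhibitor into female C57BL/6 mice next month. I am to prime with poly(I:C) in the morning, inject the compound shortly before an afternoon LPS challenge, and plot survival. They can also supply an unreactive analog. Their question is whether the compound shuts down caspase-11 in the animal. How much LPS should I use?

The customary choice is a dose that spares most *Casp11*−/− mice, and its flaw is that blocking TLR4 protects there too. Despite priming, death requires TLR4 below about 25 mg/kg.

I will therefore inject low-molecular-weight poly(I:C) at 10 mg/kg, wait seven hours, and give LPS at 25 mg/kg in PBS, using the intraperitoneal route for both. The cutoff was set in a single colony, so a small pilot comes first. Wild-type and *Tlr4*−/− females must both reliably succumb, with *Casp11*−/− females doing better than wild type. If those lacking TLR4 recover, I go higher.

The price is that only around one in four caspase-11 knockouts lives, which means larger groups. I will compare inhibitor, analog and vehicle in wild-type and *Tlr4*−/− mice, applying humane endpoints and watching beyond two days, because losing TLR4 delays death.

Protection in the knockouts would exclude a purely TLR4-based action, and the chemists' enzyme assays must identify the target. I am ordering enough mice to detect a modest rescue at the full dose.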